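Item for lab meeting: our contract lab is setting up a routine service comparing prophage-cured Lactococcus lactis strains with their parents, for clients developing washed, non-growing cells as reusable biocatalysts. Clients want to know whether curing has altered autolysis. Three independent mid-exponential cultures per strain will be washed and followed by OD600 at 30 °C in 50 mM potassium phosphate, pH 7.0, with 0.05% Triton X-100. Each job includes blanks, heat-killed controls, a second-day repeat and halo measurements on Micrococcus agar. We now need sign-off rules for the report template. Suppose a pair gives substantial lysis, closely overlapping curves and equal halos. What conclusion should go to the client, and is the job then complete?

The clients need to know whether washed cells stay intact during use, so I need to work out what overlapping curves would say about that. Three cultures and a second-day repeat make a chance match unlikely. Blanks and heat-killed controls cover most optical drift and nonenzymatic clearing, and substantial lysis shows that the assay was working.

Washing removes medium and loose enzyme, but the cells keep their wall-bound autolysins, chiefly AcmA, and any prophage endolysin already in the cytoplasm. They then meet Triton, which disrupts the membrane, collapses its potential and disturbs the normal restraints on wall hydrolysis. From there, the OD mostly reports how quickly the available enzymes digest the wall once lysis has been forced.

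A client's cells would generally get no such trigger. Their lysis also depends on how long the membrane holds and whether endolysin ever reaches the wall. Those are steps that a prophage could affect, through leaky holin expression or spontaneous induction in part of the population. Triton could bypass that difference, and strong AcmA activity in both strains could hide what remains. Parent and cured strain could therefore match here yet lyse at different rates in plain buffer.

Do the halos close that gap? They measure hydrolase that escapes from growing colonies and digests another species' walls, again largely AcmA. Equal halos support similar hydrolase activity, but say little about when resting cells break open. Further repeats of either assay would have the same blind spot.

I would report “no detectable difference in Triton-induced lysis or halo-forming activity” and leave the job open, because a claim of unchanged autolysis carries a real risk of missing the very effect clients care about. Sign-off should require one more comparison, with the same washed suspensions followed in detergent-free buffer, ideally the client's own, over the intended working lifetime of the catalyst.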